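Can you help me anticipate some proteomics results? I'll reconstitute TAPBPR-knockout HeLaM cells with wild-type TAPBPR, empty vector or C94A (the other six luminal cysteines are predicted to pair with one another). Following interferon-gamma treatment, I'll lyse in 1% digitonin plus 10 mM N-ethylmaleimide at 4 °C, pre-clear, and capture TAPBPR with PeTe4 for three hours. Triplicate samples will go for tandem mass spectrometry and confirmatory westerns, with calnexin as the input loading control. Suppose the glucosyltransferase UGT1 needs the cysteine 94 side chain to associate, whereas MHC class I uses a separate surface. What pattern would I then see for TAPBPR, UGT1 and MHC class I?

My first question is whether C94A removes just one side chain or damages the whole protein. Losing half of a structural disulfide could cause misfolding, but the other six luminal cysteines are predicted to pair with one another. That leaves C94 free, and alanine is a mild replacement. Damage severe enough to change the pattern should also reduce PeTe4 recovery or class I binding, so the experiment contains its own check. I think it unlikely.

Next I wonder about N-ethylmaleimide, which will alkylate an exposed C94. Could that make wild type behave like the mutant? The complexes form in living cells before it arrives. It does not cleave an existing disulfide, and a cysteine buried in a stable interface should be largely protected. It may prevent rebinding after dissociation, but cold digitonin should preserve enough existing complex for the comparison.

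I therefore expect wild-type pull-downs to contain TAPBPR, UGT1 and MHC class I, including β2-microglobulin. C94A should give similar amounts of TAPBPR and broadly comparable class I, with UGT1 absent or near background. Class I recovery need not be identical, since UGT1 can influence its handling in the cell. Empty vector should give no TAPBPR and only background levels of either partner. The westerns should agree, with UGT1, class I and calnexin present in all inputs. I would normalize each partner to recovered TAPBPR, expecting the UGT1 ratio to collapse in C94A while the class I ratio largely holds.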